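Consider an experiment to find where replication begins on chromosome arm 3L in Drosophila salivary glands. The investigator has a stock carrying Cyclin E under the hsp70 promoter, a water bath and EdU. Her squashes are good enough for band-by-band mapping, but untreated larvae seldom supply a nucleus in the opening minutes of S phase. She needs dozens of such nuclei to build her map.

The customary heat shock, 30 minutes at 37 °C, delays and scatters S phase entry, probably because cells recover unevenly from a block in transcription. Every nucleus eventually labels, but at mixed stages. Instead, heat the larvae at 35 °C for 30 minutes, which narrows entry to about 20 minutes. Use animals about to pupate, whose natural S phases have largely ended. After 70–90 minutes of recovery at room temperature, dissect, label with 4 µM EdU in PBS for 7–10 minutes, and fix. The supporting evidence is qualitative, so check your stock every ten minutes from 60 to 100 minutes.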